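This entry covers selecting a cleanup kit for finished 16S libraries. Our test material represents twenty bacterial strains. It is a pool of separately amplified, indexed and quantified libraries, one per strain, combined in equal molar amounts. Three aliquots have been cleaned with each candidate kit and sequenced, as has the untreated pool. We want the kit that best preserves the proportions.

These counts come from ready-made amplicons passing through cleanup and sequencing. Whole-cell mocks need a second supplier's product as a cross-check because their extraction can give product-specific distortions. This pool contains no cells, so one reference suffices.

1. Convert counts to shares by index, because sequencing depths differ.
2. Calculate each aliquot's Bray-Curtis dissimilarity from the untreated pool, which isolates the effect of cleanup.
3. Select the kit with the lowest mean, since it changes the pool least. Break ties within replicate scatter by yield and cost.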